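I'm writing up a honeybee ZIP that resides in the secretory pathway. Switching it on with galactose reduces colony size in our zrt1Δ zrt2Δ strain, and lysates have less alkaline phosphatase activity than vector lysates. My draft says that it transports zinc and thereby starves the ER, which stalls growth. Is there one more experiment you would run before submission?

Small colonies and low phosphatase activity can arise together because one transport step changes two pools. The lumen loses zinc, lowering enzyme activity, while the cytosol gains it. That gain may be what impairs growth, even without Zrt1 and Zrt2, so your lysates cannot identify the cause.

I would test whether intracellular chelation restores growth. Spot the bee construct and vector on galactose alone and with 20 µM TPEN, cutting the concentration if the control grows badly. EDTA is a poor substitute because it mostly acts in the medium. Accept only a real gain in the expressing strain's growth, whatever happens to the gap. Neither ER starvation nor expression burden should ease when zinc is withdrawn.

Supplementation is the weaker choice. Rescue by zinc would favor your draft, but deterioration at 3 mM ZnCl₂ might merely reflect compounded stress.

If TPEN helps, revise the explanation to probable cytosolic excess. Support for this mechanism is narrow and indirect, and TPEN chelates other metals, so verify that ZRT1 promoter-luciferase output also drops.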